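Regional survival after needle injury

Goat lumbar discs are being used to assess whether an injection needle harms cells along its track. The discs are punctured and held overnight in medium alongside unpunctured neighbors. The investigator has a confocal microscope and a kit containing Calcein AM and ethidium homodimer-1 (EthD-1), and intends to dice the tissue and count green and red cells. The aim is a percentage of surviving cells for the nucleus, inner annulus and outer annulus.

Dicing does not guarantee staining. Calcein AM can miss living cells in dense outer annulus, probably because it penetrates poorly, while EthD-1 still reaches dead ones. Healthy tissue may therefore appear almost entirely dead, when brief digestion would reveal about nine cells in ten alive. Because the nucleus is less affected, the error resembles local injury. Steps 2 and 4 matter most.

1. Prepare a dead control more than a day ahead. Snap-freeze a disc in liquid nitrogen and thaw at 37°C twice, then hold it in PBS at 56°C for 24 hours.
2. Dissect a fresh disc to provide a live control for every region. Killed tissue cannot reveal a failure to stain living cells.
3. Remove bone from all discs and cut 3–5 mm pieces, keeping regions separate.
4. Digest in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C.
5. Move each piece to 1 mL of serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM EthD-1. Incubate for 1 hour at 37°C in the dark.
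6. Wash twice, coverslip in PBS and image at once. Fix the confocal settings using both controls, because live tissue alone invites underexposure of red.
7. Count at least three fields per piece, away from dissection damage. Percent viability is 100 × green/(green + red).

Every fresh region should exceed roughly 85%, and killed tissue should be near zero. If fresh annulus falls short, resolve penetration before assessing the needle. Also compare red counts in killed pieces with and without enzyme, since losing dead cells would inflate viability.

The supporting evidence is limited to bovine discs from one laboratory, so these controls must establish the procedure in goats. Omit digestion wherever fresh tissue stains well without it. Digestion can alter architecture, so a continuous map of the track is better made from undigested tissue stained with MTT, cryosectioned and counterstained with DAPI.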